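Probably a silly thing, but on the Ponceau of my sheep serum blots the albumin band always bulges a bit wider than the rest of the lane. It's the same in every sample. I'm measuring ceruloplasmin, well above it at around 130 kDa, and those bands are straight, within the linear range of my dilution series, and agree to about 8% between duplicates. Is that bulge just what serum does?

Yes, that's just what serum does. Albumin makes up roughly half of the total protein, so at a loading that suits ceruloplasmin it crowds its part of the gel and spreads sideways. Your bands are well above it, straight and in the linear range, and 8% between duplicates is good for a western, so carry on as you are.

If you normalize to Ponceau, use the same region of each lane and leave out the albumin, since a band that heavy won't stain proportionally.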